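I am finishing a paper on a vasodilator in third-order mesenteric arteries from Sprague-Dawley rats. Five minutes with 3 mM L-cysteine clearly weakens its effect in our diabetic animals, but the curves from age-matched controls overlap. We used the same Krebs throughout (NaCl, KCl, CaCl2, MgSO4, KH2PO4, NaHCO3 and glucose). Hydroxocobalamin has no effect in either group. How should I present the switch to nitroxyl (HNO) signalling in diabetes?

You cannot claim a switch yet, because your Krebs has no EDTA. In such buffer, the HNO donor Angeli's salt can itself give your pattern, with roughly an eightfold shift in diabetic arteries and next to none in healthy ones. Your high cysteine concentration and brief incubation offer no protection, whereas EDTA restores inhibition in healthy vessels. The hydroxocobalamin result does not show that cysteine was working.

Describe the healthy data as inconclusive and state the recipe. Next, repeat both groups with about 26 µM EDTA present from mounting onward. In each, run your vasodilator beside Angeli's salt, with and without the same cysteine treatment. Interpret a group only once its Angeli's salt response is inhibited.

Calculate ΔpEC50 as control pEC50 minus pEC50 with cysteine, giving a fold shift of 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximum, since a loss of either potency or maximal relaxation is inhibition.

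Your existing diabetic result still stands. It is evidence for HNO in those vessels, although it falls short of proof.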